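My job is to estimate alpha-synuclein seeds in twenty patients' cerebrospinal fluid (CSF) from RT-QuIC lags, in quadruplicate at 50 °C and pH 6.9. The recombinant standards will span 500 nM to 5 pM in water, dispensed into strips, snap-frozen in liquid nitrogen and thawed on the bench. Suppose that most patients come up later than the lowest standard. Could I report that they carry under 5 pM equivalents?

The standards and unknowns reach the plate by different routes and in different liquids. A calibration transfers only if equal amounts behave equally, and seeding depends on the state of the particles and their surroundings as well as their mass.

My standards are frozen after dilution in water. That can markedly shorten their lags after a single cycle, and more after five, possibly because broken fibrils offer extra ends. The weakest standards shift most, and my claim rests on the very weakest. Recombinant seeds in CSF show no obvious change, so I can't count on frozen specimens cancelling the error. Fast standards would make patients read too low, and someone above 5 pM could land below it. Since the slope can change too, a fixed correction won't do.

So I couldn't report that limit. I'll freeze only concentrated stock, in single-use aliquots, and dilute it on the day into seed-negative CSF, recording any freezing before and after dilution separately. CSF accelerates seeding in one laboratory's assay and inhibits it in another's, so I need its direction and spread in ours. I'll spike an identical dose into several donors' negative CSF beside fresh water dilutions, allow a longer run, and label quantities compared across patients as approximate.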